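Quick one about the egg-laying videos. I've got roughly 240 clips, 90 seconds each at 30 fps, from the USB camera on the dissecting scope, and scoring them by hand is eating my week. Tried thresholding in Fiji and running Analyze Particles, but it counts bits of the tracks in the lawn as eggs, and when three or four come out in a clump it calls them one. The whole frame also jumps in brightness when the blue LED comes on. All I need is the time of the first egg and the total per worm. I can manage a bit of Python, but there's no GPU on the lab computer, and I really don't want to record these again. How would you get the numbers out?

I'd have Python find candidate laying events, then confirm and count them by eye. That needs no GPU or new recordings.

1. Read the clips with OpenCV, keeping about 5 frames per second. Find LED onset from the jump in mean brightness and use it as time zero.
2. Divide each frame by a heavily blurred copy to even out illumination, and use separate reference images for LED on and off.
3. Mask the worm as the largest dark object, then look for new spots that appear beside its recent path and persist for several seconds. This removes old tracks, and filtering by egg size and darkness rejects most fresh ones.
4. Save a short cropped replay of each candidate, and enter the egg count with a keypress. Your eye will split clumps better than watershed will.
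5. Step back through the first event at full frame rate, since eggs often become detectable only after the worm moves away.

Check against 20 hand-scored clips spanning your genotypes, looking especially for missed eggs. Record worms that never lay as having no event, rather than a latency of 90 seconds.

If tuning takes more than an afternoon, count new eggs by comparing first and last frames, then scrub to the first egg. At a minute per clip, that's about four hours.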